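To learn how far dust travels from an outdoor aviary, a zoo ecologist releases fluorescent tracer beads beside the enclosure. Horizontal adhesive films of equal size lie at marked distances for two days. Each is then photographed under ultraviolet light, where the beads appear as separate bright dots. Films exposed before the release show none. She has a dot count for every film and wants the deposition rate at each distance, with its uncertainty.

Begin with how a dot arises. If beads land at an average rate F per unit area, a film of area A exposed for time t receives FAt beads. A fraction c stays attached, and a fraction r of those is detected, so the expected count is N = FAtcr.

Adhesive raises c, which helps provided that r does not suffer. When detection requires extracting and amplifying vertebrate DNA, that condition can fail. Sticky collectors can then give fewer taxa or off-target bands, which favours dry cotton paired with DNeasy Blood & Tissue.

Here detection is by photography. The beads remain in place, the dots are distinct and the background is blank, so r is close to one and adhesive film is appropriate.

Taking c as near one gives the ordinary estimate F = N/(At). Independent arrivals give a Poisson standard error of about √N/(At). Where several films share a distance, she should average their rates and calculate uncertainty from their spread, which also reflects patchy airflow.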